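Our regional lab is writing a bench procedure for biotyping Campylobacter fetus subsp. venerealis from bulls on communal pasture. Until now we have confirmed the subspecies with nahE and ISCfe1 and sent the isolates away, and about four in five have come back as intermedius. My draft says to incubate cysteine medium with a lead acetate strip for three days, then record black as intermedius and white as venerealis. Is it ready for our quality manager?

Change the rule for white strips first. Three days is too short for about a fifth of intermedius isolates, which matters greatly where that biovar dominates. With no false positives, the share of negatives that are really intermedius is pm/(pm + 1 − p). Your intermedius proportion, p, is 0.8, so a miss rate, m, of 0.2 would make nearly half your venerealis calls wrong.

I suggest this wording: "Incubate for five days at 37 °C in a sealed microaerobic container, with a blank and controls of both biovars. Inspect on days three and five. Record any blackening as intermedius. Log a white strip on day three as pending, but report the infection immediately. If it is white on day five, perform the L-cysteine transporter PCR and assign intermedius for 714 bp or venerealis for 310 bp. State both results and the incubation time. If PCR is unavailable, report presumptive venerealis."

The extra two days should catch most stragglers. The supporting evidence is slim, though, so compare both readings with PCR on your first batches.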